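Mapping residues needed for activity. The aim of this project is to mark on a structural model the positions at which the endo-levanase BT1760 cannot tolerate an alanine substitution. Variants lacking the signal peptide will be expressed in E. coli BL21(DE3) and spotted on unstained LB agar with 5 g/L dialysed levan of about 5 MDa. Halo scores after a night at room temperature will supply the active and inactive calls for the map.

Treat every variant with either a turbid or a clear zone as potentially active, and confirm it by thin-layer chromatography (TLC) before marking the model. Cells making active BT1760 can produce a wide turbid halo, so a map based on clearing could show dispensable residues as essential.

1. Spot 5 µL of each overnight culture, with the unmutated construct and an empty-vector strain on every plate. These show how activity and background look on that agar.
2. Log turbidity and clearing separately, so that a cloudy zone is never entered as "no halo". Do not require cultures to resemble a purified-enzyme spot, because the two are not directly comparable.
3. Sample each zone, its edge, distant agar and the empty-vector control. The last two reveal any sugars present without the enzyme.
4. Melt the plugs at 100°C and run 0.5 µL on silica TLC with levan, fructose, sucrose, 1-kestose and nystose standards. Uncut levan remains at the origin, while a ladder missing from the background plugs indicates endo-cleavage.
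5. Mark a substitution as retaining activity whenever that ladder appears, whether or not the agar cleared.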